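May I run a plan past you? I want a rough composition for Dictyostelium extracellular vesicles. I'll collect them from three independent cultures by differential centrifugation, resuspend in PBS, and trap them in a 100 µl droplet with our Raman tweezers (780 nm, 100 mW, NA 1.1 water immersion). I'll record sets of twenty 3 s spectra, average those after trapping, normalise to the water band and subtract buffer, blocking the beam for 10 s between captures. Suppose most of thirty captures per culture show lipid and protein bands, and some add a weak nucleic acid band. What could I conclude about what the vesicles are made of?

What I notice is that the focus samples roughly a femtolitre, including anything dissolved there, so could free protein or DNA pass for vesicle material? They would need to be at something like milligrams per ml to show up, which is unlikely after pelleting and resuspending in PBS, and the trap won't appreciably concentrate individual proteins. An aggregate could be caught occasionally, but it would give protein or DNA bands with little lipid. You'd be seeing lipid and protein arrive together in most captures from three cultures, with the trap emptied between them, so stray material is a poor explanation.

I'd conclude that the vesicles consist mainly of lipid and protein, with detectable nucleic acid associated with some captures. Look for CH₂ bands near 1,300 and 1,440 cm⁻¹, phenylalanine near 1,004 and nucleic acid near 785. Each capture may hold several vesicles, and a missing weak band only means it was below detection, so report frequencies per capture. For a rough composition, your plan will do the job.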